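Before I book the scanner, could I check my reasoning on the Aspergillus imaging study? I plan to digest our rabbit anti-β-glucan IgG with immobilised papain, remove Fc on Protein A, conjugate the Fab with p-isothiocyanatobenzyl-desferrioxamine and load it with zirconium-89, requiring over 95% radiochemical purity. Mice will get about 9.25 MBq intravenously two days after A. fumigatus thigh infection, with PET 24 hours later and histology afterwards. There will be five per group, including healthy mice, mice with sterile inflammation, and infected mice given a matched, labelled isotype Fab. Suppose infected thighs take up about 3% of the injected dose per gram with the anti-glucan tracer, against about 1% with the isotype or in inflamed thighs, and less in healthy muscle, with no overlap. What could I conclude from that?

Following the tracer from the start, I see that Protein A removes Fc and undigested IgG, and any Fab lost there only costs yield. The chelator then attaches to lysines and could obstruct some binding sites, which radiochemical purity would not reveal. But that would shrink the difference from isotype, and a threefold separation would show that enough binding survived.

After injection, much of the Fab goes to the kidneys, some released zirconium goes to bone, and some tracer leaks into swollen tissue, where the label can linger after the protein is degraded. Could that explain the thigh signal? It would have to be about three times greater for the anti-glucan Fab than for a matched Fab with the same chelator in the same infection, which is implausible. Those controls put the nonspecific contribution near 1% per gram.

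I could conclude that the tracer accumulates in infected thighs through antigen-specific binding, with roughly two of the three percentage points attributable to it, and distinguishes this infection from sterile inflammation at 24 hours. Histology can confirm hyphae at the site. Since other fungi also carry β-glucan, I would claim detection of A. fumigatus infection in this model without claiming species specificity. I would book the scanner.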